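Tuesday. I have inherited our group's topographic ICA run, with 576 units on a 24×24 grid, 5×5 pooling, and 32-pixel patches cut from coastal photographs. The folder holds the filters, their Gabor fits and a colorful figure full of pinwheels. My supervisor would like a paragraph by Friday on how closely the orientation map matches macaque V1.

The natural first move is to count the pinwheels in that figure. But that treats the grid as cortex, which requires smooth retinotopy. These units were arranged by energy correlations, so two distant islands could cover the same pixels at right angles. Good coverage wouldn't reassure me, since scrambled maps have it too.

So my main figure must put each unit at its fitted center, unsmoothed, with cyclic color for orientation modulo 180°. I'll drop fits whose mean absolute error exceeds 12.5% of the filter's range.

Then I'll form four equal orientation classes, repeating with five and six. Each class's M centers go into B ≈ M equal bins, and the nonzero fractions p give D = Σ p log(pB). My reference is 10,000 uniform scatters of M points over that region.

I expect ordinary or low D, meaning no detectable domains. A high value would need checking against orientations shuffled among the centers. I should also plant synthetic domains with realistic scatter, to see whether I have enough units. The macaque comparison waits until domains appear in image coordinates.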